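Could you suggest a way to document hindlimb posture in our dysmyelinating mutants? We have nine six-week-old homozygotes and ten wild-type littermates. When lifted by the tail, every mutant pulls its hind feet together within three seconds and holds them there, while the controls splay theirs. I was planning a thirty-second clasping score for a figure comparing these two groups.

Your mutants close within three seconds, so the thirty-second test will capture their phenotype. Brief tests mislead when disease is mild and the legs only drift together after several minutes. That situation calls for six minutes of filming with angle measurements, which here would add needless stress.

Go ahead as planned. Record each animal for thirty seconds, have a colleague score coded clips against a definition fixed in advance, and report how many mice clasped in each genotype. Give the test duration in the figure legend.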